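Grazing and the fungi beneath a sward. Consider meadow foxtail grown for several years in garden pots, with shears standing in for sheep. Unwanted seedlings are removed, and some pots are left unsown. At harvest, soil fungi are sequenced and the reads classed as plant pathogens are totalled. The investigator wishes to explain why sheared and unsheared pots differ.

Explanation should wait until the hosts are checked, for one fungus attacking unnoticed moss can shift the total. Seedling removal spares moss, and absence from unsown pots may simply reflect their exposure. Find the taxa whose mean shares differ most between treatments, read their host records, and repeat the comparison without them. A difference that disappears belongs to those taxa, and bears on foxtail only if they plausibly infect it. Moss involvement remains poorly tested, so confirm it by examining the tissues of each plant.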